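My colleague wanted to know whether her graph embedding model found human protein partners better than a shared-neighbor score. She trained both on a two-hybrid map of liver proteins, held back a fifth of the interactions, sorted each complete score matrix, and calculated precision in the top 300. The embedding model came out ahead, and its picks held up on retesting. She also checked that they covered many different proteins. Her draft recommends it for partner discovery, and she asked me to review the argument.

The recommendation is premature, because a complete matrix includes each protein paired with itself. Such pairs can be positive tens of times more often than the rest, so favoring them raises precision without uncovering partners. Neither of her checks rules this out. Genuine homodimers pass a retest, and 300 self-pairs cover 300 different proteins.

I asked her to count self-pairs in both methods' top lists, held-out hits and confirmations. If both lists contain few, top-300 precision will barely move. The deciding comparison is to mask the diagonal and training pairs, strip self-interactions from the held-out set, select a fresh top 300, and recompute precision and precision-recall area. A ranking by the product of training degrees will show whether hubs explain any remaining lead.

She should also split the retest by pair type, giving counts and confidence intervals. If few pairs of different proteins were tested, the reranked list needs its own assay. Should the lead vanish after masking, she should credit it to homodimer prediction and evaluate that separately.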